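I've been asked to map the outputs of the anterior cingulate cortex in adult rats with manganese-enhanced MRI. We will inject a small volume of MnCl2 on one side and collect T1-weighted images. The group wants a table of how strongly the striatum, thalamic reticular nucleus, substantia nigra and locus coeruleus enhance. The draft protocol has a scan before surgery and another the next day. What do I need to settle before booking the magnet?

Timing comes first. In male C57BL/6J mice injected at one cingulate site, about three weeks after systemic manganese, the reticular nucleus and locus coeruleus enhance by 6 h and fade by 24 h while other regions keep gaining. A next-day scan understates those two. Timing isn't established for rats, so I should check for the same behavior here.

I can't work it out from an atlas. The mouse locus coeruleus is distant yet enhances early, and the striatum gets direct input yet keeps gaining enhanced volume. My pilot will go as follows.

1. I'll scan each rat before injection and at 30 min, 6 h and 24 h. This schedule is workable, though other timings might do as well. Two delayed scans will give me the direction of change without locating the peak.
2. I'll align the images, normalize their intensity and average a small cube in every target on each side. The mouse cube is 0.3 mm wide, and I'll check how that fits the rat nuclei.
3. I'll divide each mean by its own 30 min value and compare 6 h with 24 h. Enhanced volume gets a separate column, since it can hold while intensity falls.
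4. The locus coeruleus borders the fourth ventricle, so its signal might come from manganese leaking into cerebrospinal fluid. In unsmoothed images from every scan, I'll compare the target, the ventricle and lining without known input against their pre-injection values. I'll keep the fluid and lining samples clear of the nucleus and gauge scatter in a distant non-target region. If only the target rises beyond that scatter, leakage is less likely, though any fading stays unexplained. If fluid or lining rises too, I'll report the route as unresolved, even for a known projection.

The main study can use 24 h as its only delayed scan if every target holds or gains in the pilot. Until then, I'm booking all four sessions.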